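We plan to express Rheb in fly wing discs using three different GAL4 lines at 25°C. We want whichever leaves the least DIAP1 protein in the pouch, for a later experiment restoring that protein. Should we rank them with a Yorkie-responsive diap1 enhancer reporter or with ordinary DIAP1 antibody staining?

Best answer: Protein abundance can misreport an upstream process when treatment changes another step. Long proteasome inhibition, for example, can obscure protein turnover by also lowering the transcript.

Something comparable may well occur here. High TOR lowers DIAP1 and bantam without detectably reducing Yorkie activity, so claims about Yorkie need transcriptional reporters and occupancy, as they do when low TOR makes it nuclear but unproductive.

Your question, though, concerns the protein itself, and a decrease counts whatever its route. Use the antibody. Stain the three genotypes and their driver-only controls together, image at fixed settings, and choose the line with the lowest pouch signal relative to its control.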